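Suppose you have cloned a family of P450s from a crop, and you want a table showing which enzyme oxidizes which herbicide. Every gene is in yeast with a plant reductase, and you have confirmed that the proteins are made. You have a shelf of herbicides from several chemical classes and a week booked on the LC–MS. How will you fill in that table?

Your first instinct is probably to choose one assay, check it with one dependable herbicide, and write "inactive" wherever no peak appears. Some of those entries could be wrong. An enzyme can hydroxylate nicosulfuron readily in microsomes and show nothing in living yeast. Switch everything to microsomes, and you may lose the small amounts of pinoxaden or clodinafop products that cultures reveal. We suspect uptake in the first case and exposure time in the second, but neither has been established.

So make the decision herbicide by herbicide. In whichever format you use, include an enzyme known to oxidize that very compound. For nicosulfuron, begin with microsomes, 200 µM substrate and 1 mM NADPH, with maize CYP81A9 as your reference. Look for product above both empty-vector and no-NADPH reactions.

Now, what if microsomes give nothing with a compound for which they have never been validated? Feed it to induced cultures for 24 hours, treat empty-vector yeast identically, and compare the supernatants before you write "inactive." Do that however good the expression looks.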